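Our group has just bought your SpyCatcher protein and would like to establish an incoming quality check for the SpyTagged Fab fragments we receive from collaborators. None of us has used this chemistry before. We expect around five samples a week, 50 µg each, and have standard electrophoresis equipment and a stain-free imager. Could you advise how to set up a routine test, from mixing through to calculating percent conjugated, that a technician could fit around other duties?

A gel shift assay is all you need, because the SpyTag/SpyCatcher bond survives boiling in SDS. One weekly batch takes about two and a half hours, mostly unattended.

- Mix 5 µg of Fab (about 100 pmol) with 300 pmol of SpyCatcher in 20 µL of PBS. Prepare a matching Fab-only tube for each sample, plus one SpyCatcher-only control.
- Leave for one hour at room temperature. Longer is fine.
- Add non-reducing sample buffer and heat at 95 °C for five minutes. Reduction makes the light chain overlap the tagged heavy chain. Run the gel straight afterwards, since coupling may continue in stored boiled samples and flatter a slow-reacting Fab. If you want to store them, first check that an incomplete reaction reads the same fresh and stored.
- Load 1 to 2 µg of Fab per lane on a 4 to 20% stain-free gel, and image with a fixed activation time and no saturation.
- Expect Fab near 50 kDa and conjugate roughly 15 kDa higher. Fabs lacking an interchain disulfide run as separate chains, and only the tagged one shifts.
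- Calculate percent conjugated as 100 × conjugate / (conjugate + remaining Fab), using background-subtracted intensities. SpyCatcher has little tryptophan, so it adds little signal and looks faint alone.

Around 90% is a reasonable starting pass mark. Freeze aliquots of a good Fab as a weekly positive control. Retest failures overnight with twice the SpyCatcher. If they stay low while the control passes, the tag has probably been clipped.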